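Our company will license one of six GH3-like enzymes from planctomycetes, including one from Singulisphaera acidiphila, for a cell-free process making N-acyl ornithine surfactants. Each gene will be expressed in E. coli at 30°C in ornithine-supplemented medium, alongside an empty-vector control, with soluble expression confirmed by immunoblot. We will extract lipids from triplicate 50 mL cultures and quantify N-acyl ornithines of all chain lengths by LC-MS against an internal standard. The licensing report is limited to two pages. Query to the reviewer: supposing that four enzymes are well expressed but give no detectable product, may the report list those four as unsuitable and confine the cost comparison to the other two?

Start with what an empty chromatogram would tell us. It would show that an enzyme made no detectable N-acyl ornithine inside E. coli, using whatever that cell offered it. The licensing decision concerns a reactor where we choose the ingredients, so we need to ask whether the cell gave each enzyme a fair chance.

Several possible explanations are already reasonably well covered. The immunoblot rules out absent or wholly insoluble protein, although it cannot prove correct folding. Ornithine was supplied, triplicates protect against one bad culture, and the internal standard would reveal failed extraction. Measuring all chain lengths avoids overlooking an unexpected product size. If the other two enzymes give product, they also show that detection works.

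The other half of the molecule is less secure. GH3-family enzymes typically use ATP to activate a free carboxylic acid and then join it to an amino acid. E. coli keeps most of its fatty acids attached to carrier protein or built into phospholipids, leaving a small free pool with limited variety. An enzyme that prefers a medium-chain, branched or hydroxylated acid could therefore be healthy but starved. Searching for every chain length cannot help if the precursor was scarcely there. Nor do the two successes settle this, because related enzymes can differ in the acids they accept and the concentrations they need.

That matters commercially, since a cell-free process supplies fatty acid in abundance. A silent enzyme might be the best one on your feedstock, and testing this directly costs little compared with licensing the wrong one.

No, list the four as "no product detected in E. coli; cell-free suitability untested." Before narrowing the cost comparison, assay all six purified enzymes with ornithine, ATP, magnesium and your intended fatty acid feedstock. Substrate shortage is a real risk rather than a demonstrated cause, but I am confident that the culture screen alone cannot justify calling them unsuitable.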